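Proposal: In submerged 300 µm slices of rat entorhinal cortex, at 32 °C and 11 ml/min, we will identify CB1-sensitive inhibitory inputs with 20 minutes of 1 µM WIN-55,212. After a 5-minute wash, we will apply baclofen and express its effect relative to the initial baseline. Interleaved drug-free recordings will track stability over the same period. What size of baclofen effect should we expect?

Review: Rundown would ordinarily worry me, but the interleaved recordings will reveal it. Less protected is the handover from a long identifying treatment to a second treatment, with both scored against one starting value. Agents that favour lipid over water fade slowly after sustained application, probably because the tissue has become a reservoir. Whatever remains of the first effect is then charged to the second.

I would expect an apparently large baclofen effect in sensitive inputs, much of which could be residual WIN. You might report strong GABA-B inhibition even where there was little. Its true size can't be predicted from this plan.

The short wash may become workable if the application is short too, as identification needs only partial suppression. For juvenile rat CA1, limited evidence indicates that 1 µM WIN for 2 minutes, perfused as you propose, depresses sensitive inputs by about 40% and clears functionally in around 5 minutes without an antagonist. Test that pulse in entorhinal pilots, omitting baclofen. They should show a detectable dip and a lasting return to baseline. Adopt it if they do, requiring recovery in every recording, and otherwise apply baclofen before WIN.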